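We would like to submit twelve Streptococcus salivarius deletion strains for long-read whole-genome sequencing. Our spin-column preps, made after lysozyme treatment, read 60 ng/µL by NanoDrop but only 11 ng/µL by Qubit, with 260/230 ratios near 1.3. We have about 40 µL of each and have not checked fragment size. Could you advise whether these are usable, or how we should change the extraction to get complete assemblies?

I would re-extract, although these preps might work after cleanup. Trust the Qubit, which gives you about 440 ng each, below many providers' requirements. The NanoDrop excess is probably RNA, and the low 260/230 suggests guanidine or polysaccharide carryover.

First, run a few on a TapeStation or 0.6% gel. If most DNA exceeds about 15 to 20 kb and your provider accepts low input, treat with RNase, clean with magnetic beads and elute in 15 µL. That may suffice for Nanopore rapid barcoding.

For new preps, harvest 5 to 10 mL in exponential phase, avoiding sucrose because it promotes polysaccharide production. Wash the cells, then digest with 20 mg/mL lysozyme plus about 100 to 250 U/mL mutanolysin for an hour at 37 °C, since lysozyme alone lyses streptococci poorly. Follow with RNase A, then proteinase K and SDS at 56 °C. Purify with a high molecular weight kit or gravity column, using wide-bore tips and no vortexing. If lysis remains poor, add about 1% glycine during growth.

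Try two strains first, aiming for at least 1 µg, a 260/230 near 2 and readings that roughly agree. Around 50 to 100-fold coverage with a read N50 above 10 kb should span the rRNA repeats and close most genomes. Include the parent so you can identify unintended mutations.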